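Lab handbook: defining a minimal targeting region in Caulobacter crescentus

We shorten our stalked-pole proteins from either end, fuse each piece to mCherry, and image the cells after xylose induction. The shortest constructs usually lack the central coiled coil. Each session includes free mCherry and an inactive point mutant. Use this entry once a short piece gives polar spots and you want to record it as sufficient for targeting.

Retest the piece first. mCherry appears to self-associate weakly and could substitute for the missing coiled coil. Both routine controls would still be diffuse, because neither contains a working targeting sequence.

1. Replace mCherry with superfolder GFP carrying V206K. The original valine permits weak pairing.
2. Make two dimerizing versions, one with alanine at 206 and one with N149Y, keeping the linker and tagged end unchanged. Comparing these with the monomer is the decisive test, and using two guards against mutation-specific effects.
3. Image each free tag, which should be diffuse, and the full-length V206K fusion, which should localize unaided.
4. Compare intact fusions at similar levels, because concentration drives association. Divide cells with spots by all fluorescent cells, counting about 100 in each of three cultures.
5. Record "needs no added dimerizer" if the monomer localizes. If the GFP fusions localize only as dimerizing versions, record "sufficient when dimerized" and try rescuing the monomer with a leucine zipper. If only mCherry works, record "tag-dependent, cause unknown."

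Evidence for this artifact is thin and comes from E. coli, so let the comparison decide.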